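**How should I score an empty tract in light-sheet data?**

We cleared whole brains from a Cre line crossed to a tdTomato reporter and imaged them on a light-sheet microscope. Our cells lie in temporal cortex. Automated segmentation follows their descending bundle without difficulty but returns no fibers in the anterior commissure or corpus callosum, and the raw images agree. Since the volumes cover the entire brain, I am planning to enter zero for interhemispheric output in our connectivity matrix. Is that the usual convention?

**Best answer:** Enter "undetermined" for now. Imaging the whole brain gives you coverage, but an axon must still be bright enough to see. A transgenic reporter can render a compact bundle clearly while leaving a second, sparser pathway invisible, so successful segmentation of the descending fibers does not validate the empty commissures. Looking in the opposite cortex will not rescue these volumes either, because its own neurons carry the same label.

The most useful change is to the labeling.

1. Deliver a strongly expressing Cre-dependent AAV to just one hemisphere, in a color distinct from tdTomato. Try 200 nL of AAV2-CAG-Flex-ArchT-GFP, which labels membranes, and leave it for three to four weeks.
2. Spread your injections over several source areas in separate mice, and make some of them large. Record injection size beside each outcome, since small injections can easily give false negatives.
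3. Check that your clearing protocol preserves this label. If in doubt, process some brains as serial sections for confocal imaging.
4. Inspect the injection sites. To attribute axons to your population, you need the green somata to be tdTomato-positive and limited to the intended layer and hemisphere.
5. Go through the opposite cortex plane by plane, starting at the position mirroring the injection, and then examine both commissures. Green branches in the target are evidence of a projection even without a traceable midline crossing.
6. If everything remains blank, score the connection as "not detected" and list the areas and injection sizes. An independent approach, such as single-axon reconstruction after biotinylated dextran amine labeling, would strengthen that negative.

The evidence that reporters miss entire pathways is narrow. It does not establish how common the problem is, or separate the effects of expression level, membrane targeting and optics. Comparing red and green in your own brains will test it directly. Your existing volumes remain useful for cell bodies and dense projections.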